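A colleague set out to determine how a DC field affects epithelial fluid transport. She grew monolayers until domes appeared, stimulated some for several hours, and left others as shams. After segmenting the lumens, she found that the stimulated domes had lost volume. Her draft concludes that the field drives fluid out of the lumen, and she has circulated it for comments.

The conclusion is premature because the shams do not control for field-driven migration. A moving monolayer can deflate its domes, probably by disrupting their edges, and holding it still can turn that deflation into inflation.

She should repeat the experiment under partial PI3K inhibition. This means titrating LY294002 on flat sheets until movement along her field is nearly zero. About 25 µM is a sensible first dose, while excess can reverse the movement. After removing absorbent silicone stencils, she should preincubate for an hour and perfuse at the same concentration. Both field and sham groups need treated and untreated dishes.

The essential check is the speed of cells around each dome. A threshold drawn from sham motion, blind to volume, should govern all groups, with migrating domes presented separately. She can then compare stationary domes with treated shams, normalizing each to baseline.

Inward transport is the likelier finding, although that expectation rests on a single line and inhibitor. Her original claim stands only if deflation persists once motion and leakage are ruled out.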